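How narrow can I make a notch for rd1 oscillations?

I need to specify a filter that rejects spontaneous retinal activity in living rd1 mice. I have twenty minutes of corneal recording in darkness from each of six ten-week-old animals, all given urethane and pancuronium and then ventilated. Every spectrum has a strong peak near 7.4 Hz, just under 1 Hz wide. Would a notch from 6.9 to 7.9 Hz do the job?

Such a slow, sharp peak is what the rd1 retina produces under urethane, which changes the oscillation itself. Under ketamine/xylazine, even with paralysis and ventilation, expect 10-15 Hz, much as in isolated retina, and a width near 5 Hz. Your notch would miss that entirely. Record again with ketamine (87.5 mg/kg) and xylazine (10 mg/kg), topping up on schedule and omitting benzodiazepines. Set the filter from those spectra, probably around 11-13 Hz and at least 5 Hz wide. The evidence is limited and excludes awake mice, so keep it tunable and recheck in use.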